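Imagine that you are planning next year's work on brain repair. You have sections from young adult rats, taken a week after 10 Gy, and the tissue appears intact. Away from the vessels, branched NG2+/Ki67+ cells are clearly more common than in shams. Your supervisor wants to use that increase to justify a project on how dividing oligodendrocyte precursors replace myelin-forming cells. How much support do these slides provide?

Before you argue for repair, find out who is dividing. Proliferating microglia jump about eightfold under these conditions, and they can show NG2 and keep their branches with no lesion in sight. Some of your supposed precursors may be microglia. So stain Iba1 alongside NG2 and Ki67 in both groups, inspect each nucleus confocally, and remove the Iba1+ cells from your precursor tally. Build the proposal on the increase that remains. Even that establishes only proliferation, and you will need separate evidence for new oligodendrocytes.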